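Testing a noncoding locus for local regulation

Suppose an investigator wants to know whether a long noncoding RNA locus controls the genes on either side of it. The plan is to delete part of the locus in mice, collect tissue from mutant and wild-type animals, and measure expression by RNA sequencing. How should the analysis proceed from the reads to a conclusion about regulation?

Begin by plotting each strand's uniquely mapped coverage across the entire interval, including both flanking genes, in both genotypes. Use a tissue where the neighbor changes, with stage, dissection and linked background matched.

Gene totals are insufficient because a deletion can itself create transcripts that run into a neighbor. This happens in mouse embryos lacking two Hotair exons, where even the divergent Hoxc11 is reached, probably because termination signals are removed while unannotated promoters remain. Other alleles need their own inspection.

From the wild-type tracks, identify RNAs that start outside the deleted segment and stop inside it, including weak ones. Follow each in the mutant to see where it fades to background. Quantify the difference in windows common to both alleles, remembering that polyA libraries can miss unstable or non-polyadenylated RNA. Assemble mutant reads de novo, and verify continuity with long reads or strand-specific RT-PCR.

A sensitive negative result argues against readthrough. When an extension does reach the neighbor, list it as a possible cause and attribute the change to the allele. As a first test, restore a terminator and remeasure both extension and neighbor.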